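Uptake assays aim to measure how much uridine a transporter brings into cells. Blocking the other transporters ought to lower the background, but a fuller block can raise it, possibly because uridine, including the cells' own, cannot get out.

Dye-tagging new mitochondrial protein aims to measure its synthesis. T cells keep clearing that protein during a warm wash, so those with rapid disposal look unproductive. Both readouts are contents, which depend on two directions of movement.

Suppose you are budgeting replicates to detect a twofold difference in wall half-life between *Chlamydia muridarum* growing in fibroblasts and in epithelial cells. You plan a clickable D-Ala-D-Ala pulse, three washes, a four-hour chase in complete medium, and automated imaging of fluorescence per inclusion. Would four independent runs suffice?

Contents are again standing in for a rate, and no replication removes the bias from an ignored flow.

| Measured | Wanted | Ignored |
|---|---|---|
| Uridine | Uptake | Possibly exit |
| Tagged protein | Synthesis | Clearance |
| Wall label | Breakdown | Possibly relabelling |

*C. trachomatis* incorporates retained probe after washing, despite excess unlabelled dipeptide, which masks fast turnover. If its relative does too, both half-lives will be inflated and might look alike.

Run a pilot in both hosts. Check that 125 µM MP265 prevents labelling, then compare blocked and ordinary chases, sampling densely in the first hour. Unblock spare wells at one hour and look for label returning without probe. If the chases disagree, calculate replicates from the variation among blocked runs.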